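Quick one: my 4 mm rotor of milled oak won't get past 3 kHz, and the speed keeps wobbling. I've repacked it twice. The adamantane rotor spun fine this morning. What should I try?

My best bet is the cap or the rotor itself, since repacking hasn't helped and the adamantane run largely clears the probe and air supply. I'd work through these in order.

1. Check the drive cap under a magnifier. Nicked fins or a loose fit can cause exactly this kind of stall. It should be snug and sit flush all round, with no dust under the rim. Try a known good cap even if yours looks fine.

2. Clean the rotor and renew the timing mark. Wipe the outside with ethanol and redraw the mark to match your adamantane rotor, because a patchy mark gives false readings and makes the controller hunt. Retire the rotor if you find a chip or crack, as it could shatter in the probe.

3. Change the powder before packing again. Coarse, fibrous oak springs back and packs unevenly however careful you are. Use material that passes 40 to 60 mesh, add it in four or five small portions, and tamp each one level. Leave just enough room for the cap, so the wood can't push it out.

4. Try a manual start. Following your probe's pressure guidance, bring up the bearing gas, add drive gently and hold at 2 to 3 kHz for a minute. Stopping and restarting a couple of times often settles the powder. Don't force it through the wobble with more drive.

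The quickest way to separate these is to spin the same rotor empty, with its original cap, to about 5 kHz. If it runs smoothly, the packing is at fault. If it only runs with another cap, discard the old one. If it fails with both after cleaning and remarking, move the oak to another rotor.

Should a second rotor also stall, retry the adamantane. If that now fails too, ask the facility manager to check the gas pressure and clean the stator, which may have picked up wood dust.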